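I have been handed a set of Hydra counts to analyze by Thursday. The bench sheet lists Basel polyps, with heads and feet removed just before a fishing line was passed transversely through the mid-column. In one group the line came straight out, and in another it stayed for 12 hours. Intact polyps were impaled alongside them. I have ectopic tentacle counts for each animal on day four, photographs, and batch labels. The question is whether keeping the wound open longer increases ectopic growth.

Tentacle counts reflect wound duration only when the animals are able to respond. AEP induces Wnt genes after impalement without making ectopic heads, while Basel and 105 do both. With AEP, two groups of zeros would tell me little about duration. These polyps are Basel, so that concern does not apply.

The other way to lose the response is to leave a source of inhibition in place. A lengthwise experiment needs the oral half removed after threading, because the regenerating oral end suppresses the aboral wound. Here the wounds are transverse, and both ends came off just beforehand. No second amputation was needed. I can make the ordinary comparison between groups.

First, I will check the counts against the photographs with the treatment labels hidden. Tentacles on the normally regenerated head do not count, but a single tentacle at the puncture does, as do those on a complete lateral head.

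Second, I will look at the intact animals. They are the negative control and should have essentially no ectopic structures. The 12-hour group is already the standard positive condition for this assay.

Third, I will plot every animal's count by treatment and batch, keeping the zeros. For each group I will give the mean count and the fraction with at least one ectopic tentacle.

Fourth, I will subtract the immediate-withdrawal mean from the 12-hour mean and attach a bootstrap confidence interval, resampling within each batch and treatment. Shuffling treatment labels within batches will give me a permutation test.

Finally, I will report the difference as the effect of wound duration in Basel under these conditions. I expect the longer wound to give more tentacles, but the counts will decide that. Nothing here calls for another strain or further surgery, so I can start the analysis today.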